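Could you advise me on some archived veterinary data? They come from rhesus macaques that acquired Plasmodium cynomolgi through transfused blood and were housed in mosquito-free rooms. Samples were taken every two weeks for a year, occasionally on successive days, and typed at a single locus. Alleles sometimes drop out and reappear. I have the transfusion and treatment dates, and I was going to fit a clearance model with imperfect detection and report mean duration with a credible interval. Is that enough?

Yes, that suits these animals. The concern with this species, as with vivax, comes after mosquito transmission. Dormant liver forms can then release a matching genotype, and a model that allows for this tends to mistake lengthy infections for several short ones, leaving you with only a lower bound. Hypnozoites arise from sporozoites, however, and your macaques received infected blood. They have no liver reservoir, so a reappearing allele was present all along.

Start each infection at its transfusion date, and leave out relapse and mosquito acquisition. Give the durations a Weibull distribution whose mean is d and shape is k, making its scale d/Γ(1+1/k). Build the detection prior from your successive-day pairs. Then use MCMC to sample clearance times together with those parameters, treating infections still running at curative treatment or the end of follow-up as censored.

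Check convergence and run an ordinary simulate-and-refit test, as poor detection or a small k can affect such fits. If those checks pass, publish the mean detectable duration with its two-sided interval, just as you intended.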